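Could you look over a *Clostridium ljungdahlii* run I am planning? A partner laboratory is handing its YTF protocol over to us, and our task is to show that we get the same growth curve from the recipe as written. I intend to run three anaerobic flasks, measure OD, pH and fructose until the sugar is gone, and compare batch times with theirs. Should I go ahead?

Yes, use the recipe unchanged. Plain YTF leaves this organism short of iron, so growth may slow with fructose remaining. That would need addressing if you were measuring the organism's full capability, but you are reproducing performance in a specified medium, and the slowdown is part of that performance. Match your partner's strain, inoculum, temperature, vessels and gassing, and sample on their schedule. Run your three flasks to completion and report the comparison as growth in standard YTF.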